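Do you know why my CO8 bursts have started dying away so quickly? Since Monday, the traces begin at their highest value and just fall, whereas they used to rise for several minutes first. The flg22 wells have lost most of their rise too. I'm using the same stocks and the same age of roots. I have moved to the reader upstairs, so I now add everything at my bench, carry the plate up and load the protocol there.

You are most likely missing the start of the burst. It begins within a minute or two of adding elicitor, so by the time you have carried the plate upstairs and loaded the protocol, the CO8 response is at or past its peak. The flg22 burst is usually a little slower, which explains why some of its rise survives.

Add the elicitor at the reader instead. Take the plate up with the roots already in L-012 or luminol and peroxidase, load the protocol, and record five to ten minutes of baseline, or longer if it is still settling from the journey. Then add elicitor with a multichannel pipette and restart immediately, aiming for under 30 seconds. Adding 50 µL of a threefold stock to 100 µL mixes well without shaking. If the reader has injectors, use those, with a water injection as a control.

Check the cycle time too. At one second per well, a full plate takes over a minute and a half, so the last wells are read late. Aim to read each well every 30 to 60 seconds, using shorter integration or fewer wells, and turn off any initial delay, shaking or wait for temperature.

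To confirm the cause, elicit a few wells at your bench as you do now, and a few on the same plate at the reader, with mock wells for both. If only the second set rises, you have your answer. If the mock wells also start high and fall, handling or afterglow from the white plate is contributing, and a longer dark rest before elicitation should help. If the rise is still too fast, check whether the chamber has been left at 30 or 37 °C, and compare with your old reader if you can.

I would repeat the runs since Monday wherever you need peak height, timing or total signal, as the missing portion can't be recovered.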